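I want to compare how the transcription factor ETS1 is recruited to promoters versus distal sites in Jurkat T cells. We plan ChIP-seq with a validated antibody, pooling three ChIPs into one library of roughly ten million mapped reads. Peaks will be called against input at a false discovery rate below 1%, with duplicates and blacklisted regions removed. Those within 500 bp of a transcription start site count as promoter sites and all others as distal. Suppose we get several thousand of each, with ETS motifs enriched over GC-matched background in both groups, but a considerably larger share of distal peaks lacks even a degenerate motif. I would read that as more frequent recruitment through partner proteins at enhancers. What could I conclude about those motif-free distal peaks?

A peak tells me that a stretch of DNA came down with the antibody more often than input predicts. Assuming standard crosslinking, it doesn't tell me how that DNA became attached. Tethering through a partner would give a motif-free peak, but I need to see what else would.

Could these be sampling noise? Ten million reads is modest, and pooling hides reproducibility. Still, a nominal 1% error rate among, say, eight thousand peaks means about eighty false calls, too few to explain a large gap. Duplicates and blacklisted regions are already gone, and allowing degenerate motifs makes overlooked weak sites less likely.

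That error rate doesn't cover systematic enrichment, though. Input never goes through immunoprecipitation, so it misses open, active chromatin that comes down nonspecifically, even with a validated antibody. Motif enrichment shows that each group contains real sites, but it comes from the peaks with motifs and cannot vouch for the rest. If distal peaks are weaker, background could make up more of them. Spurious promoter peaks could also contain a degenerate motif by chance more often, given their different sequence composition. Either could produce the gap with no difference in recruitment.

Then there is looping. ETS1 bound directly at a promoter can be crosslinked to a contacting enhancer, giving a distal peak with no motif and no separate recruitment. That signal would vanish on ETS1 depletion just as a tethered one would, so even depletion would establish only dependence on ETS1. And lying more than 500 bp from a start site doesn't make a region an enhancer.

I would therefore report these as distal regions enriched by ETS1 ChIP that lack a recognizable ETS motif, with partner recruitment as one untested explanation. Before treating them as ETS1 sites at all, I would check that the gap survives matching for peak strength, width and sequence composition, and that their signal falls in replicated ChIP from ETS1-depleted cells.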